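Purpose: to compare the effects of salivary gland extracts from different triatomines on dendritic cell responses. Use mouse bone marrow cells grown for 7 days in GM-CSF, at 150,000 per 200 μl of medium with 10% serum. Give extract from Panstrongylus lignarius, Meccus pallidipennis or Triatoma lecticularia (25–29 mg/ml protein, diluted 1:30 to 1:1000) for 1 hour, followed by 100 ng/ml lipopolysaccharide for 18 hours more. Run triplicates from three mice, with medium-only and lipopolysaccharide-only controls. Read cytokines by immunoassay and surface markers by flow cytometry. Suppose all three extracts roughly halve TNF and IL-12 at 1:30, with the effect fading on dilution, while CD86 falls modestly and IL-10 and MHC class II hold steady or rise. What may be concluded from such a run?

Let's start with what this assay assumes. Lipopolysaccharide challenge works most cleanly with defined additives that leave the cells alive and the secreted cytokines intact. We are adding a crude gland extract at roughly 0.9 mg/ml protein at the top dose, so we should ask whether it meets those conditions.

Could we just be killing cells? To halve TNF and IL-12 that way, we would need to lose something like half the producers, and early, because much of the TNF appears within hours. We would then expect IL-10 to fall too. Instead it holds or rises, so the survivors would have to at least double their output. MHC class II is weaker evidence, since we measure it on the cells that remain, but it also fits a responsive culture. General toxicity is therefore a poor explanation, and a viability dye in the flow panel would cover any smaller contribution.

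Could salivary enzymes be digesting our cytokines? Triatomine saliva can contain proteases, but we have 10% serum supplying inhibitors and competing substrate. We would also need all three extracts to remove TNF and IL-12 while sparing IL-10, and digestion of cytokines would not readily account for lower CD86. That seems unlikely. Simply mopping up the lipopolysaccharide fits poorly too, because the IL-10 it induces should then fall with the rest.

So we can conclude that all three extracts modulate the lipopolysaccharide response of these GM-CSF-derived cells in a dose-dependent way, reducing inflammatory cytokines and, modestly, CD86, while preserving IL-10 and MHC class II. The pattern supports selective dampening of activation. With similar protein concentrations and similar effects, we have no basis for ranking the species. We have not yet identified the active molecules, shown that IL-10 causes the suppression, or shown that T cells would become tolerant.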